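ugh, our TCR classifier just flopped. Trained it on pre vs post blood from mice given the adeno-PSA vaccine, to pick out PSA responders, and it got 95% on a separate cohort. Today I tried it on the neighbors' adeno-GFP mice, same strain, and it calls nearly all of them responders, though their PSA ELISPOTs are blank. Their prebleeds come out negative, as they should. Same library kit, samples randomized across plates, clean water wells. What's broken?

Your classifier has most likely learned the response to adenovirus. In a pre versus post comparison, PSA and vector exposure always arrive together, and adenoviral proteins are strongly immunogenic. Mice of the same strain can expand similar TCRs against them, so the GFP mice look positive. Your validation cohort had the same confound, which explains the 95%, and the negative prebleeds and clean controls argue against a technical fault.

The other possibility is that it reads general clonal expansion, which a vector alone can cause while the PSA ELISPOT stays blank. I'd proceed like this:

1. Inspect what drives the predictions. Particular CDR3s or motifs that expand in both vaccine groups suggest vector recognition. If clonality or top clone frequency alone reproduces the calls, it's probably generic expansion. Data from the same strain given a non-adenoviral vaccine would help separate the two.

2. Confirm with leftover cells if you can. An ELISPOT using adenoviral peptides matched to your serotype and mouse strain should be positive in both groups. Include a whole empty vector preparation, which can reveal responses the peptides miss.

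3. Retrain on post-vaccination adeno-PSA versus post-vaccination control vector, with responders defined by PSA ELISPOT. The neighbors' data will do for a pilot, but the model could learn GFP or colony differences. For the real version, run empty vector alongside PSA, matching backbone, production, particle dose, route and bleed day, and sequence both groups before and after. V/J usage and the summed frequency of clones above 1% may separate them better than overall diversity, though that is uncertain for adenovirus, so try them in the pilot.

4. Validate on a whole held-out cohort, keeping feature selection inside the training set, and report the false positive rate in vector controls separately. Any GFP mice used for training can no longer serve as your test. Mice given PSA by another platform, such as DNA, would make especially convincing positives.

Expect accuracy to fall, since the PSA signal in bulk repertoires may be much smaller than the vector signal, even with a strong PSA ELISPOT. If it disappears, sort PSA-specific cells by tetramer or by CD137 after peptide stimulation, sequence them, and score the blood repertoires for those TCRs and their close neighbors. Your existing sequencing remains usable for that, so freeze viable splenocytes from any PSA mice you still have.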